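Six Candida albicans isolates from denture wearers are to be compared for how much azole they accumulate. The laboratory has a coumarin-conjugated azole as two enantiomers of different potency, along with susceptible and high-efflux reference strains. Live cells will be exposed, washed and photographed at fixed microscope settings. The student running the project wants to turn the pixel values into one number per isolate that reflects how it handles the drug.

Load the cells while they grow in rich medium, and measure before the probe changes their uptake. Both requirements follow from how the image arises.

A cell's measured intensity is background plus fluorescence from probe that survives washing. Thus:

Signal = mean cell intensity − mean background intensity.

Retained probe depends on entry, retention and export. Low signal can point to export only if entry and retention would otherwise make the cell visible. Rhodamine 6G meets that condition in starved cells. A coumarin azole can fail it in PBS, even with glucose, so strains with very different pumps all read near zero. Growth is probably needed because growing cells rely on the ergosterol synthesis that azoles target.

Entry also need not stay constant. The probe inhibits that synthesis, and prolonged exposure probably permeabilizes membranes, admitting still more probe. Late brightness then mixes accumulation with injury. The weaker enantiomer helps reveal when this begins.

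These considerations give the procedure.

1. Dilute each overnight culture, including both references, 1:50 in YPAD. Shake at 30 °C for two hours.
2. Add probe to the broth, initially at 1 µM for two hours. Only then wash and mount in PBS.
3. Find the smallest dose that clearly stains the susceptible reference, since higher doses can saturate.
4. Follow both enantiomers over time and choose a point before their curves part. For localization past two hours, use the weaker one.
5. Compute the signal for each image and average across independent experiments, accepting only runs in which the susceptible reference stains.
6. Verify export by loading starved cells with rhodamine and following its loss after glucose addition. Determine minimum inhibitory concentrations separately, because signal does not measure resistance.

Neither growth dependence nor membrane injury has been directly established. With a different fluorophore, first try both references in PBS, PBS with 2% glucose, and YPAD.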